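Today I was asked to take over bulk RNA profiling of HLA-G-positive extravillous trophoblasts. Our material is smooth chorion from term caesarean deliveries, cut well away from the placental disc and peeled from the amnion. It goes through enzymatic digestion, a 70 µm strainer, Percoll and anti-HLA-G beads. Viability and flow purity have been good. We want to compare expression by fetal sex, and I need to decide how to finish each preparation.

Is there any reason I cannot lyse everything that binds? There would be with first-trimester villi. Digesting their syncytial surface releases multinucleated pieces that stain weakly for HLA-G, travel with the extravillous cells and add syncytial RNA. Those eluates need to be examined and separated by size first.

My tissue, however, is term smooth chorion taken far from the disc. Its villi regressed months before delivery, and its trophoblast layer consists of individual cells without a villous syncytial covering. The source of those fragments is missing. Hand picking would delay lysis for no expected gain, and a fine mesh might remove larger cells that belong in the profile.

I will therefore finish in the ordinary way. I will record yield, viability and HLA-G purity, pellet the whole eluate, wash it in cold PBS and lyse it immediately. I will also keep handling times consistent and include both fetal sexes in each extraction batch. The existing isolation protocol can stay as it is.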